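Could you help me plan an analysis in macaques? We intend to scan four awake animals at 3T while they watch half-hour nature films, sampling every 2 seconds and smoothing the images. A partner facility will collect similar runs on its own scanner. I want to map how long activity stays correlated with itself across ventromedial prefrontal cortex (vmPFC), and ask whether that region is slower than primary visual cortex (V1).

Find out how your timescales depend on signal quality before you interpret them. It is tempting to think that poor signal can only shorten them, as added white noise would. Yet in smoothed human 3T scans during television viewing, vmPFC voxels with lower temporal signal-to-noise ratio (tSNR) tend to have longer autocorrelation. Findings vary between laboratories, and in macaques this is something to check for.

1. Calculate each voxel's tSNR as its mean before denoising divided by its temporal standard deviation.
2. Fit a·exp(−bt) + c to its autocorrelation at lags up to 100 seconds. Take the time at which the curve reaches 0.1 as the decay time, and flag curves that never get there.
3. Plot decay time against tSNR for each animal, within and across vmPFC and V1. This plot decides the rest. If it is flat, keep the original map. If it rises, treat low-tSNR estimates as possibly too short. If it consistently falls, continue.
4. Regress decay time on tSNR across vmPFC voxels, separately for each facility. Present the residuals as an adjusted map beside the original. This is a workable adjustment, but it has not been shown to improve accuracy and could erase real differences.
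5. Correlate the adjusted maps from the two facilities. Reproducible structure should remain, though artifacts that follow anatomy can also repeat.
6. Compare vmPFC with V1 in the same animals. That contrast does not control for signal quality, so try it again with voxels matched on tSNR, a precaution whose benefit is unproven.

A falling plot will not tell you the cause. Susceptibility artifacts might lengthen autocorrelation, or large, slow, real fluctuations might be lowering tSNR. If you get one, build the paper on findings that survive both with and without adjustment, and list the others as unresolved.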